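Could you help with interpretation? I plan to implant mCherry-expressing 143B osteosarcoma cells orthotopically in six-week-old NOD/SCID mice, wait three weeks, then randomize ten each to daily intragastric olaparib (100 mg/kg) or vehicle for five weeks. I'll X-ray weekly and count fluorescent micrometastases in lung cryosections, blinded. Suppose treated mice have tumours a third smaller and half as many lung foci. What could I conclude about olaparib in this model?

If I imagine this result misleading me despite a sound vehicle group, I first look at what both arms share. Introducing mCherry could have selected cells with altered tumour-forming ability. But both arms receive the same line and are randomized after establishment, so that cannot create the treatment difference. It would have to change drug sensitivity substantially to undermine the interpretation, and I see no reason to expect that from a routine label.

Next I wonder about the weekly X-rays, because olaparib is a radiosensitizer and vehicle controls would not expose that interaction. Plain radiographs deliver roughly milligray doses or less, however, while meaningful tumour radiosensitization generally involves gray-level doses. A handful of images is very unlikely to explain a third less tumour.

Finally, I work backwards from the lung counts. Smaller primaries may shed fewer cells, and slower-growing deposits may escape detection, so halving the foci need not mean a separate effect on dissemination. Time available for seeding matters too: 143B grows quickly, and some mice may reach humane limits before week eight. I would compare lungs at a common time, earlier if necessary, although losing controls early would tend to hide a benefit.

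I would conclude that olaparib at 100 mg/kg daily reduces established primary tumour size by about a third and lung micrometastatic burden by about half, relative to vehicle, in this immunodeficient 143B model. Whether the lung benefit reflects a direct action on metastasis or follows from reduced tumour growth remains open.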